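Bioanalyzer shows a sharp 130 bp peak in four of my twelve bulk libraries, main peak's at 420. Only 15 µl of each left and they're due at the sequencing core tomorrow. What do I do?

That's almost certainly adapter dimer, and one more bead cleanup today should remove it. It's worth doing because dimers cluster more efficiently than your library and take more than their share of reads. Leave the eight clean libraries alone.

Bring each of the four to 50 µl with 10 mM Tris, pH 8 to 8.5, so the ratio is easy to pipette accurately. Add 40 µl of well-mixed, room-temperature AMPure XP or equivalent beads (0.8x), mix and leave for five minutes. Clear on the magnet, then wash twice with 200 µl of fresh 80% ethanol. Remove the last drops, dry for about two minutes without letting the pellet crack, elute in 17 µl of Tris and recover 15. Keep the first supernatants until you've checked the yield, since you can rescue DNA from them with more beads. Expect to lose perhaps 20 to 30% of the library.

Use 1 µl for Qubit and 1 µl for another trace. Aim for dimer below about 0.5 to 1%, or your core's limit, and read the molarity, since mass understates it roughly threefold at these sizes. If a clear peak remains and you have enough material, repeat at 0.8x. Allow about two hours for one cleanup and the checks.

If the four are already near the core's minimum concentration and are going in the same run with distinct indexes, pool them by the molarity of their 420 bp peaks, clean that pool and elute in a small volume. You lose the chance to rebalance them, but gain concentration. If one ends up too dilute after cleaning, three or four PCR cycles with the library amplification primers and another cleanup should recover it. I'd avoid gel extraction with so little material.

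Email the core now for their minimum input and dimer limit. If you have no beads, they can often do the cleanup on arrival.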